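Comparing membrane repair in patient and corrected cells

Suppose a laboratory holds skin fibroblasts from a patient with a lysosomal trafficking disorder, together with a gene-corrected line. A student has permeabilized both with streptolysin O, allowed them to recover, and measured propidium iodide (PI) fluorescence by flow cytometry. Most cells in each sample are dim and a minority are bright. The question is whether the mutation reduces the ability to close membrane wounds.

Dim cells are not necessarily sealed. A cell that closes most of its lesions can still admit a little PI, appearing in a displaced dim peak or an intermediate population. A boundary in the valley groups it with healthy cells. Light injury and lengthy recovery can further conceal a defect by allowing inefficient cells to finish. The first three steps below therefore matter most.

1. **Vary the injury.** Bind toxin for five minutes on ice at, for example, 0, 50, 100, 200 and 300 ng/ml, adjusting for the batch.
2. **Keep recovery brief.** Transfer to 37 °C with calcium for one to two minutes, then return to ice. A parallel five-minute set separates slow repair from persistent failure. Only afterward, stain for a fixed five minutes, since PI present earlier marks cells that subsequently close.
3. **Gate on unwounded cells.** Examine each line's no-toxin peak, omit dead cells, and set the boundary at its 99th percentile. Apply it unchanged to every dose.
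4. **Correct for background.** Calculate the percentage incompletely resealed as 100 × (P − P₀)/(100 − P₀). Here P is the percentage beyond the boundary with toxin, and P₀ is the percentage without it.
5. **Verify equal wounding.** Omit calcium from matched tubes, including one at a nonsaturating dose. A line that is more easily permeabilized can falsely appear to repair badly.
6. **Examine the distributions.** Superimpose the histograms, define bright from the calcium-free peak, and tabulate intermediate and bright cells separately. Record any movement of the dim median.

The informative doses are those at which corrected cells mostly recover but are starting to fail. A valley boundary suffices if repair is all-or-none and the dim peak coincides with the unwounded control.

This approach rests on limited fibroblast evidence, and not all laboratories find the same behavior. Confirm your conclusion by imaging cells that remain attached.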